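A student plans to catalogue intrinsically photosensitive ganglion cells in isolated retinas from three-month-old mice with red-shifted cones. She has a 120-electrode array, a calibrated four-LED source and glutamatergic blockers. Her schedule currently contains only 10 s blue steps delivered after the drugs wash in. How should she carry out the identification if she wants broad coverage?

**What should she add?**
Before the drugs, she should compare bright, cone-matched spectra, seeking greater sustained firing to the melanopsin-rich one without an equivalent onset increase. Her current schedule can miss about two thirds of candidates.

**Which units count?**
Those passing either test count as putative, since overlap can be slight. Limited evidence suggests a third could be false.

**Will she benefit?**
Results differ between labs, so she should pilot both. She should keep both if spectral-only units exceed shuffled-label chance, unless 60 s blockade steps recover most, in which case she should lengthen her steps.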